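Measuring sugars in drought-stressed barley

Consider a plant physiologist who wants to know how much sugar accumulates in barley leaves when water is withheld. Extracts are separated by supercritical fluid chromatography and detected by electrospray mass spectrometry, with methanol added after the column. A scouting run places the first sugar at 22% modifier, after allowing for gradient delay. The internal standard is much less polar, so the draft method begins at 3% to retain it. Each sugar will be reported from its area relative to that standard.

The starting composition should be chosen from the analytes, which here suggests about 18% modifier, a few points below the first sugar. Starting at 3% makes the standard elute in fluid that is mostly CO2, where the electrospray can pulse. Make-up solvent does not guarantee a steady spray, and reproducible retention says little about ionisation.

Because every sugar is divided by the same standard, all inherit its noise. For independent errors, the relative standard deviations combine as

RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²).

A standard three times as variable as the analyte therefore roughly triples the scatter of the result.

The support for raising the start is limited, and some columns and interfaces may not show the problem. The analyst should inject spiked leaf extract about six times each at 3% and 18%, comparing the RSDs of the standard's area, the sugar areas and their ratios. The early sugars must remain resolved. If the standard falls into the solvent front, or dividing by it worsens precision, it should be replaced with an isotope-labelled sugar that elutes among the targets.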